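A band of free DNA brightens on a gel when a small molecule is added. This suggests that a protein has let go of its binding site. Yet the molecule may simply prevent protein and DNA from precipitating together, which feeds the same band.

An antibody assay for HIV particles has a comparable weakness. It detects their structural protein whether assembled or loose. When a drug prevents assembly, the reading can climb as particle release collapses, probably because loose protein escapes from cells.

Each readout has two sources and is credited to one.

**Exercise**

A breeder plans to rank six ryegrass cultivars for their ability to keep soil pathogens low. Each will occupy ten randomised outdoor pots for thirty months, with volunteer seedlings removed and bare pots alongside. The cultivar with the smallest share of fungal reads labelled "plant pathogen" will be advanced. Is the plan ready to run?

**Solution**

The ranking depends on a pooled signal, and a change in any source will pass for a change in the intended one. Here, ryegrass pathogens correspond to released DNA or true particles. The second source is fungi attacking other plants. A cultivar whose canopy suits moss could score badly and be wrongly discarded.

The plan needs amending, because one fungus, probably hosted by moss, can account for most of a difference between groups. Removing seedlings does not remove moss, and bare pots differ too much in shade and moisture to reveal a host.

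Add moss cover to the records. Since reads can be separated by computer, no physical separation is needed. Identify the taxa driving cultivar differences, check their hosts, and rerank without the dominant taxon and any specialists on other plants. Select on differences in plausible ryegrass pathogens.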